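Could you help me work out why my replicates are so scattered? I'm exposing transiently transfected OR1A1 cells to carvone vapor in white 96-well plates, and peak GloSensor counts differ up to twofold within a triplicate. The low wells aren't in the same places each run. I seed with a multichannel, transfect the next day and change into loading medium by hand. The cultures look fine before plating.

My best bet is uneven cell loss during the medium change. HEK293-derived cells detach easily after transfection, and hand pipetting would give low wells that move between runs. I'd work through the causes in this order.

1. Cells are being washed off. Use poly-D-lysine coated plates, remove medium with a multichannel rather than vacuum, and add loading medium slowly down the wall. Handle a few columns at a time so nothing dries. Keep final volumes equal, starting at 50 µL, since wells left with less medium can give smaller vapor responses.

2. Cells are settling or clumping during seeding. Make a good single-cell suspension, remix the reservoir every two or three columns, and check that all tips fill equally. Leave the plate level on the bench for 15 to 20 minutes before incubating.

3. Transfection is uneven. Use one master mix per condition, diluted enough to dispense at least 10 µL per well. Aim for 50 to 70% confluence.

4. Vapor exposure varies. This usually produces gradients or edge effects, so it is less likely. Keep the odor source position and timing fixed, and let the chamber equilibrate before inserting the plate.

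To separate these, run one white, clear-bottom plate with cotransfected GFP, changing half as usual and half very gently. Photograph the wells before and after the change, load for two hours at room temperature, and record a baseline. After the carvone response, add 10 µM forskolin to every well.

New bare patches indicate detachment, uneven density beforehand indicates seeding, and intact monolayers with variable GFP indicate transfection. If baseline and forskolin counts are tight but carvone responses scatter, compare with carvone added in liquid to test vapor delivery.

You can also check your existing data today by dividing each peak by that well's baseline. If the triplicates tighten to a CV of about 10 to 15%, cell number or sensor expression explains most of the scatter. Should gentler handling fail, transfect in one dish and replate the pooled cells the next day.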